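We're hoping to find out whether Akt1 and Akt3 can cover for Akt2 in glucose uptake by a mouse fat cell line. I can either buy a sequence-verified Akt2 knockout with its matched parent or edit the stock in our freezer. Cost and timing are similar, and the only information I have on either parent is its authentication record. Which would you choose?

Let expression decide. Human lines can lack a family member, as HAP1 lacks FASTKD2 in some laboratories but not others, so treat that as a risk in your mouse cells. Deleting silent Akt2 would remove nothing, while a silent relative would leave two kinases missing. Authentication detects neither.

Test both parents for all three kinases by RT-PCR and immunoblot, beside cells known to express them. Repeat this in the knockout, since levels can shift after editing. Choose a parent that makes all three, and if neither does, try another line.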